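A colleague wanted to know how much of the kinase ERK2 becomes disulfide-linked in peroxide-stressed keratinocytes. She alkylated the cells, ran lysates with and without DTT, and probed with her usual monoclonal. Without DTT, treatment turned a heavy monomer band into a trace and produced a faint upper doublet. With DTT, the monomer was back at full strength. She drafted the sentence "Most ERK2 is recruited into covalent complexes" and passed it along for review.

The doublet gained far less signal than the monomer lost. That imbalance raises the possibility that much of the kinase never shifted, and sits at monomer size in an oxidized form the monoclonal misses. The DTT control would look the same either way. Dividing the doublet by the lane total would also mislead, because undetected monomer is left out.

The claim needs a diagonal gel. She should resolve alkylated lysate without reductant, slice out the lane, and only then reduce it, beginning at 500 mM DTT, 65 °C, 15 minutes, and adjusting until signal stops rising. The strip is then run across a second gel with a reducing overlay and blotted. Original monomer stays on the diagonal, while subunits from complexes fall below it, as peroxiredoxin 1 from its dimer should. Her semiquantitative estimate is the released ERK2 signal divided by released plus diagonal monomer signal, measured below saturation.

Evidence for such masking comes from one protein, so ERK2 needs its own test. Meanwhile, she can report "DTT-reversible loss of monomer immunoreactivity, with larger species appearing."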